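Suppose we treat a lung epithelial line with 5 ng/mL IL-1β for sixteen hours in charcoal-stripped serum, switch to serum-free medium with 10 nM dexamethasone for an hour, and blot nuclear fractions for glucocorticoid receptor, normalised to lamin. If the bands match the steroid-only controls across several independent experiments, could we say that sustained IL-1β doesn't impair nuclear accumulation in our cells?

**Best answer:** Your claim concerns a sustained treatment, but the response is elicited after that treatment has stopped. A negative result in such a design has two readings: nothing happened, or something happened and didn't outlast the stimulus. Lengthy exposure can't decide between them, because a slow effect may reverse fast.

Your switch of medium removes the IL-1β along with the serum. Matching bands are therefore what you'd expect even from susceptible cells, and you could dismiss a real inhibition. All you could say is that no deficit was detectable after washout, which doesn't exclude a small one.

Where sustained IL-1β lowers nuclear receptor by about 30%, "sustained" means overnight and on through the steroid hour. Pretreatment alone and co-treatment alone each give no clear reduction. This is known from a single line and remains unexplained.

Add a pretreated arm whose serum-free challenge medium contains 5 ng/mL IL-1β, with the same handling as the rest. Base your claim about sustained exposure on that arm. If it falls while the washout arm doesn't, report inhibition that depends on the cytokine remaining present.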